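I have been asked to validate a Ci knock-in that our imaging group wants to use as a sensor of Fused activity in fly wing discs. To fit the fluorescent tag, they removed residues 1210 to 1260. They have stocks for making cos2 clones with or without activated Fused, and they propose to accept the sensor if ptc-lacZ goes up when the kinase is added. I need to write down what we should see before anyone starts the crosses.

I should test this sensor with Cos2 present as well, and predict a flat or falling response in the cos2 clones. The tag displaced S1230, a Fused site. It is tempting to count on S218, S286/T294 and S1382, which remain, but the missing site matters. Without Cos2, Fused strongly stimulates intact Ci, yet fails to stimulate, and often inhibits, Ci lacking a site cluster. Their acceptance test could therefore reject a protein that responds well in ordinary cells.

I will make the knock-in the only Ci source and express activated Fused in smo clones with and without Cos2, alongside matching clones without added kinase. I will divide clone intensity by wild-type border intensity from the same experiment, subtract the baseline, and test two-sided. Dose-matched wild-type Ci must rise without Cos2, and full-length Ci staining will reveal any protein loss.

Before calling the sensor unresponsive, I also need its border signal with and without Fused kinase activity. Evidence for the reversal is limited and uses membrane-tethered Fused, so an S1230A knock-in would help separate site loss from the tag's other effects.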